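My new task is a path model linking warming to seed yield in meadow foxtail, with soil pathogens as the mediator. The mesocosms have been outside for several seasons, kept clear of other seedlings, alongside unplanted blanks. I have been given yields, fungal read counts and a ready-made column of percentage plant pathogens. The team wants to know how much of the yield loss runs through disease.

Everything hangs on that column representing foxtail's enemies. If warming dries out moss, one moss parasite could shift the column and hand me a spurious disease pathway. Neither seedling removal nor empty blanks would exclude this, since moss stays behind and blanks offer a different habitat.

Before drawing arrows, I will divide each taxon's warming difference in mean share by the guild's, look up the main contributors' hosts, and fit the model with and without them. A path that needs a moss specialist cannot be reported as foxtail disease. Genuine foxtail pathogens stay in, however dominant.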